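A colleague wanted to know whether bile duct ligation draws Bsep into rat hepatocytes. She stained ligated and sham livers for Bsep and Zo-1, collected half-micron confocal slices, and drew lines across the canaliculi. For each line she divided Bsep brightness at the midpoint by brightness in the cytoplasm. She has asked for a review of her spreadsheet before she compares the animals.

A half-micron slice can pass through either open lumen or microvilli, so a dark midpoint need not mean lost Bsep. This is the likely, though untested, reason that midpoint ratios understate retrieval. She should measure where two equally bright Zo-1 peaks place membrane in focus. Adding both sides, she should sum Bsep in 0.5 µm windows on those peaks (M), the next 0.5 µm outward (N), and deeper 1 µm windows (F), omitting the center. Retrieval lowers M/(N + F), which she can verify with a positive control.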